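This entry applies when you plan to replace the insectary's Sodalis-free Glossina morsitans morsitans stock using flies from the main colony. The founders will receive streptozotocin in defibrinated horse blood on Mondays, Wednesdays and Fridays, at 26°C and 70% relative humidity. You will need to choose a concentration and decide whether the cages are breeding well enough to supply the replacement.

1. Add 0.5 µg/ml to every meal from emergence, because this maintains fecundity and gives Sodalis-free young.
2. Avoid 2.5–20 µg/ml even when Wigglesworthia qPCR is normal. These doses atrophy the ovaries without lowering that symbiont's density.
3. Count larvae per surviving female against an untreated cage through at least two cycles, since overdosed females can deliver once before stopping.
4. Screen offspring by qPCR and microaerophilic culture, because they will found the stock. Breed the replacement from cleared cohorts on plain blood.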